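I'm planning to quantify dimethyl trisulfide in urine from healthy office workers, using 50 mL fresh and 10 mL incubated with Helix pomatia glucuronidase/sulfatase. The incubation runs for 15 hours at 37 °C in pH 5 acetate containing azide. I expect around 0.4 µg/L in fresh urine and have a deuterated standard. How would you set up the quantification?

Warm urine left overnight makes most people think of bacteria, but your azide should hold them down. I'd concentrate on the fact that you know the level before a treatment and need it afterward. Filling that gap from molecular structure tends to miss any source outside the intended reaction, and body fluids contain plenty of unidentified material.

Your analyte offers nothing to conjugate, which invites a forecast of no change. That would leave your treated aliquots badly underspiked, and you'd have to repeat most of them.

Dimethyl trisulfide actually climbs about sixteenfold with this treatment. The reason is unknown, but that observed rise is what should set your spike. Use 20 ng of standard for the fresh aliquot and, from a separate solution, 64 ng for the treated one once incubation ends. Build the curve over analyte-to-standard ratios of 1:5 to 5:1. Sixteen is a rough figure from limited evidence, so run a few individual urines first and bring the spikes toward 1:1.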